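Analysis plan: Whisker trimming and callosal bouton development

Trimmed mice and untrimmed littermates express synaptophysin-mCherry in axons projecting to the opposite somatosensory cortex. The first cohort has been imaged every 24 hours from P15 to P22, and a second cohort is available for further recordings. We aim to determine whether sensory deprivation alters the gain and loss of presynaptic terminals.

The conventional first step would be to pair puncta between days and score the leftovers as formed or eliminated. We will not do so, because immature puncta move, split and merge within minutes. Relocation would inflate both rates, probably most at early ages, and an effect of trimming on mobility could pass for altered turnover. Excluding small puncta would not help enough, as large ones also travel.

The primary outcome will be net density change, 100 × (D₂ − D₁)/D₁, where D = count/volume. We will relocate volumes by vessel shadows, hold 3D detection settings constant, and reject sessions with bone encroachment or shifted punctum intensity. Fields will be plotted individually and modeled as nested within mice. Flat density will not be taken to mean absent turnover.

Because the evidence on mobility comes from few animals, we will measure it in the second cohort, acquiring stacks every 30 seconds for 20 minutes at each age. Only these recordings will be tracked, yielding five-minute moving fractions by size class and separate splitting and merging rates, each as 100 × events/(puncta × minutes).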